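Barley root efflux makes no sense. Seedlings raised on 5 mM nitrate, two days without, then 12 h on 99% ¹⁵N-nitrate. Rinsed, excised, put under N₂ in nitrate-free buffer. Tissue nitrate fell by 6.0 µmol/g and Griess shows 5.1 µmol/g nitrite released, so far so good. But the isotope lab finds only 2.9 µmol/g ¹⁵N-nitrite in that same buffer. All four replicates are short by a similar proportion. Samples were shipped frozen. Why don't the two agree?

Most likely both numbers are right, and the roots still held unlabelled nitrate. Two days may not empty vacuoles filled on 5 mM. Griess counts both isotopes, so your figures imply a source pool of about 57% ¹⁵N.

Ask the lab for the measured atom% and total nitrite, which should separate these causes:

1. Old nitrate diluted the label. Total nitrite will be near 5.1 µmol/g at about 57 atom%. Confirm by measuring nitrate enrichment in roots frozen straight after loading, and use that in place of 99%. For uniform labelling, raise seedlings on ¹⁵N-nitrate throughout, since longer starvation also lowers nitrate reductase activity.
2. Nitrite was lost in storage. Enrichment will be near 99%, but the total near 2.9. Nitrite is unstable in acid, and sodium phosphate buffer acidifies on freezing. Repeat Griess on a thawed aliquot, and next time bring samples to pH 10 to 11 before freezing.
3. The lab's conversion or calculation is off. Incomplete recovery or uncorrected carrier could give a consistent shortfall. Ship a known ¹⁵N-nitrite standard in your buffer to check the whole procedure.

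If you only need total efflux, use the Griess value, which accounts for 85% of the nitrate lost.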